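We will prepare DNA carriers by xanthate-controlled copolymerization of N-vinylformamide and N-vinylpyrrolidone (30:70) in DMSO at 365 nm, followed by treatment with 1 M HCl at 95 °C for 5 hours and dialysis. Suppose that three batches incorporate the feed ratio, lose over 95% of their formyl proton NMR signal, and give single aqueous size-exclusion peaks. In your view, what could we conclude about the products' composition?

The hot acid meets two kinds of amide, and opening the pyrrolidone lactam would introduce amino acid units that the formyl signal cannot reveal. However, this five-membered, backbone-shielded lactam hydrolyses far more slowly than a pendant formamide. Substantial opening needs much harsher or longer treatment, so five hours in 1 M HCl at 95 °C should affect too few rings to alter the assignment.

You can conclude that the products are poly(vinylamine-co-N-vinylpyrrolidone), with about 30 mol% vinylamine as the hydrochloride, about 70 mol% pyrrolidone and under roughly 1.5 mol% residual formamide. Agreement across three batches supports a reproducible composition, and the single size-exclusion peaks are consistent with one main polymer population.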